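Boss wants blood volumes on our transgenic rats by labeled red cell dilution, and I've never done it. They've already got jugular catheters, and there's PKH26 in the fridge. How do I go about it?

You inject a known number of labeled red cells and measure their dilution by flow cytometry. PKH26 works well for this, but practice on a spare rat first.

Draw 0.3 ml of heparinized blood and wash the cells three times in protein-free PBS. Suspend about a billion in 5 ml Diluent C, then mix rapidly with 5 ml of 20 µM dye in Diluent C as a starting concentration. After 3 minutes, stop with an equal volume of 1% BSA, wash three times, and resuspend in 0.6 ml saline. Check that they separate cleanly from unlabeled cells, and count this final suspension.

Inject 0.5 ml, weighing the syringe before and after, and flush well. Ideally, inject by tail vein and sample from the jugular, since leftover labeled cells in the catheter make volumes read low. Collect 50 µl at 5, 10 and 20 minutes, clearing the dead space first. Acquire 500,000 cells each, expecting around 0.5% positive, and get a red cell count and hematocrit.

Blood volume in ml equals labeled cells injected divided by the product of labeled fraction and red cells per ml of blood. Average the samples if stable, or extrapolate to zero if falling. Expect roughly 55 to 70 ml/kg, and compare with sex-matched littermates, remembering that fatter rats have less blood per kilogram.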